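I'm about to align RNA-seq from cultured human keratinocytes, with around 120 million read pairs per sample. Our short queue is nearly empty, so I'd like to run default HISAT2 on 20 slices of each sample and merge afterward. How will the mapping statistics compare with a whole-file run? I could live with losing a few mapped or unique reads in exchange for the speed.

You will probably gain unique reads, by 1–2%, while losing about a tenth of your secondary alignments. Alignment rate should creep up by under 0.1 percentage point, so it tells you little. HISAT2's on-the-fly junction learning appears to supply rival placements more than tie-breakers. Slices miss some rivals, leaving ambiguous reads looking certain.

This is not widely verified, so run one sample whole and sliced, and take 100 × (sliced − whole) / whole for unique reads and secondary alignments. Favor fewer slices with more threads, and slice every sample the same way.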